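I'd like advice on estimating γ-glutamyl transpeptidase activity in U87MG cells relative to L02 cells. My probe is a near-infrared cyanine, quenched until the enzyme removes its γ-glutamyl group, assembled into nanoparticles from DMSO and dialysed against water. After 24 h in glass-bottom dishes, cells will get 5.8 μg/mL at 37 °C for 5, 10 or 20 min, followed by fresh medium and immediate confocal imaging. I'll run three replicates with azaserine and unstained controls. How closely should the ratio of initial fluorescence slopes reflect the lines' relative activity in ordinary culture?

The detail that stands out is the short exposure. Cyanine assemblies can damage membranes and mitochondria, so I would ask whether you are measuring healthy cells. To distort the slopes, though, the particles would have to injure one line appreciably within 20 minutes. Your dose corresponds to roughly 5 to 10 μM dye, an ordinary live-cell staining level, dialysis removes the DMSO, and illumination comes only at the end. γ-Glutamyl transpeptidase also sits on the outer cell surface and needs no ATP, so mild early stress would scarcely affect its turnover, and there is too little time for its abundance to change much. Toxicity is very unlikely to shift your result.

The slope ratio should therefore be a good approximate measure of the lines' relative activity in ordinary culture. As with any imaging assay, the signal is product retained by cells, so report it as relative cellular probe activation and put more weight on a severalfold difference than on one of 20%.

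Use matched confluence and identical, nonsaturating confocal settings, and keep the delay between medium change and imaging constant. Subtract each line's unstained background, integrate fluorescence per cell, and fit the linear part of the time course, leaving out the 20-minute point if it has begun to plateau. The drop in slope with azaserine indicates the enzyme-dependent signal. Calculate a ratio for each replicate and report their geometric mean and spread.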